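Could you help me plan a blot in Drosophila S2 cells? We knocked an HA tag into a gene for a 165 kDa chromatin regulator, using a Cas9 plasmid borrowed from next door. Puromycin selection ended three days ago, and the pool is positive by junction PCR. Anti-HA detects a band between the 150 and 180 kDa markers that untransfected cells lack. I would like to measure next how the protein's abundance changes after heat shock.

Establish whose band that is first. Read the borrowed plasmid's map, because HA-tagged Cas9 runs near 168 kDa, can survive selection, and is also absent from untransfected cells. If it carries HA, prepare cells given that plasmid without donor, confirm that they express Cas9, and run them alongside yours. Inspect the entire blot, since a presumed 95 kDa fragment can occur in malaria parasites, although your cells may differ. Your target will probably overlap intact Cas9, so use a target-specific antibody or a demonstrably Cas9-free clone before starting heat shocks.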